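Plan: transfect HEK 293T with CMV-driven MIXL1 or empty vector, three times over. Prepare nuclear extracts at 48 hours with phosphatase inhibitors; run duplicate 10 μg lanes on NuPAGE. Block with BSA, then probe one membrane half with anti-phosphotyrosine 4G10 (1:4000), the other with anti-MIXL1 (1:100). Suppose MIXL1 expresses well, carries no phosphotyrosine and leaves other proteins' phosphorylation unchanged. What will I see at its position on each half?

Let's follow MIXL1 from cell to membrane and see whether anything could give it a false signal. The CMV promoter makes plenty of it, and nuclear extraction enriches it. Phosphatase inhibitors preserve existing phosphates. Pervanadate on living cells could drive new phosphorylation, but ordinary inhibitors in cold extraction buffer shouldn't, and we're taking MIXL1 to have no phosphotyrosine anyway. LDS, reductant and heat unfold it and separate it from phosphorylated partners. Neither the gel nor the transfer creates a phosphotyrosine epitope, and cutting the membrane keeps the two antibodies apart, with no stripping residue.

Could 4G10 stick simply because there's so much MIXL1? We'd need appreciable off-target binding that survives blocking and washing. Even if MIXL1 were a generous 1% of the extract, we'd have roughly 100 ng in the band, comparable to abundant endogenous nuclear proteins. That is far from a heavily overloaded band of purified protein, and 4G10 at 1:4000 depends strongly on the phosphate group. A convincing false band is unlikely.

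BSA is a suitable blocker, and any reactivity in it would give general haze across both lanes. We also haven't immunoprecipitated, so there are no antibody light chains near MIXL1 for the secondary to detect. Endogenous phosphotyrosine proteins could migrate there, but their phosphorylation is unchanged, so they would appear equally with empty vector.

On the anti-MIXL1 half, we should therefore see a strong band in the transfected lanes, roughly in the 25–35 kDa region, with little or nothing in the empty-vector lanes. On the 4G10 half, we should see no MIXL1-dependent band. That position will be blank or carry the same background in both lanes, with matching endogenous bands elsewhere, in all three transfections.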